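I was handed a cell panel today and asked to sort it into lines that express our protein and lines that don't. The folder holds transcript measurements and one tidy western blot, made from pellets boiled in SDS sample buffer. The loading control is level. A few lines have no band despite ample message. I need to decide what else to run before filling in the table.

An empty lane only tells me that too little target reached the membrane to be seen. I am tempted to assume SDS extracted everything, but even 4% can fall short, and the loading control speaks only for itself. I could end up labeling low expressers as negative.

So extraction comes first. I'll split each culture, including a clear positive, into matching washed pellets. One gets ordinary 4% SDS buffer, and its partner gets the same buffer containing 300 mM NaCl, both at roughly 50 µL per million cells. After identical sonication and heating, I'll run equal cell equivalents on one blot and normalize whole, unsaturated bands to the loading control.

Might salt break ionic contacts that survive SDS? That is untested, and the benefit is documented for just one protein, so I need to see it repeat with ours. If it does, the whole panel gets salt, and I'll knock down the target to verify the band. My columns may then become "low" and "high." Otherwise, I'll keep the old buffer and write "undetectable under the conditions tested."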